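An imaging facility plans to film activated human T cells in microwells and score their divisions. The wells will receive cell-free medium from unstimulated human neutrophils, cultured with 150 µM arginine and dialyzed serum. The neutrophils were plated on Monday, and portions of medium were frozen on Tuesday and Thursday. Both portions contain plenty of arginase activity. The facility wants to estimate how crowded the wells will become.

Start with what happens in the neutrophil flask. A small stimulatory factor appears within minutes. Arginase also enters the medium, but its effect accumulates:

Arginine remaining = starting arginine − (average actual consumption rate × conditioning time).

An enzyme assay cannot supply that rate, because it measures capacity under optimized conditions. In culture, depletion takes days, and transferred enzyme may not exhaust arginine soon enough to stop division.

It follows that medium harvested by 24 hours offers stimulation with enough arginine to use it. By about 48 to 72 hours, depletion overrides stimulation, provided the neutrophils are dense enough, roughly a million per ml or more. Expect Tuesday's medium to crowd the wells and Thursday's, if the flask was dense, to leave them sparse.

To separate the two effects, condition parallel flasks with and without 1 mM nor-NOHA, an arginase inhibitor, from the start. Express divisions relative to the same donor's activated medium control. The inhibited arm shows available stimulation, and the gap shows the arginase effect. These timings rest on limited evidence, so measure arginine at each harvest.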